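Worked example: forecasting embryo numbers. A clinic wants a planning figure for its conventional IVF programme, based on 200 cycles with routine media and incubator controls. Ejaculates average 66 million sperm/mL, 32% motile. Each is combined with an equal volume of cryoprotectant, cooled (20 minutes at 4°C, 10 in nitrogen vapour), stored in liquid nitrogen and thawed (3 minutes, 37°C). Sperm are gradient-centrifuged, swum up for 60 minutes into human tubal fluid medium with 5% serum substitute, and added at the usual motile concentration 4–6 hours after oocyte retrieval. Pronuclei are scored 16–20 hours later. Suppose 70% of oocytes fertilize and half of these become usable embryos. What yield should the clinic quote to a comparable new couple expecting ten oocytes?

My first question is whether freezing could pull the yield below the simple product. Ice formation and osmotic stress damage sperm membranes and acrosomes, and often cost roughly half the motility. These ejaculates start at about 21 million motile sperm/mL, so I would expect roughly 10 million per original millilitre after thawing. Even 5–10% recovery through the gradient and swim-up leaves around a million or more from a typical ejaculate, generally enough for ten oocytes. The insemination dose is also set by motile count. Subtler damage may persist, but the assumed rates describe a programme that already uses thawed sperm, so a further discount would count it twice.

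Next I wonder what else the materials do. Glycerol, the usual cryoprotectant, and residual gradient medium could affect the gametes, but centrifugation and swim-up leave very little of either. Spinning can promote oxidative stress, although the gradient removes most leukocytes and damaged cells that cause it. The medium and serum substitute support capacitation, which is wanted here. None of this calls for an adjustment.

I get 10 × 0.70 × 0.50 = 3.5. I would quote about seven fertilized oocytes and three to four usable embryos on average, explaining that an individual cycle can easily yield a couple more or fewer.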